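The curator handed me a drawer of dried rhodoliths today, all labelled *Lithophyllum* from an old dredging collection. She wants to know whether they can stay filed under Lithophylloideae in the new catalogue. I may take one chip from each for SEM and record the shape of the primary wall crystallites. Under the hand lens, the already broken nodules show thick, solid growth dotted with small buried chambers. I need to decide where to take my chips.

My instinct is to take clean, solid tissue, but that would be nearly all perithallus. Its primary crystallites often look like irregular grains, so I could end up querying a correct label. I need hypothallus in every chip, since that is where the rhomboids are regular.

These nodules may have lost their basal layer. The chambers should be old conceptacles, though, so I'll fracture vertically through one and look near the pore canal for prostrate cells growing over the roof. That is secondary hypothallus.

Where those filaments meet, I'll examine the outermost wall layer face-on for thin, packed rhomboids about 0.3–0.4 µm across, ignoring radial rods and the lumen lining. I'll confirm several cells and note the tissue. Without hypothallus, I'll try epithallial and meristem side walls, and enter "undetermined" if I see only grains.

Rhomboids plus radial secondary rods would support the subfamily, though they won't settle species. The evidence is qualitative and labs disagree, so I'll try this on a sequenced voucher before chipping anything irreplaceable.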